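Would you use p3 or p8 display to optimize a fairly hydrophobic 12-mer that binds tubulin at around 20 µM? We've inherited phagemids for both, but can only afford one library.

I'd use p3. Its low copy number in a phagemid lets you select for better affinity, whereas avidity on p8 makes mediocre binders look much like good ones. Many copies of a hydrophobic 12-mer are also more likely to impair assembly and make the particles sticky.

The risk is that 20 µM is weak for monovalent display, so test the parent before spending the library money. Clone it into both vectors and compare recovery on tubulin and blank beads, with empty vector as a control. If p3 gives little signal, rescue with a p3-deficient helper such as Hyperphage for round one, then return to ordinary helper. That needs a full-length p3 fusion, so sequence your inherited vector first. I'd choose p8 only if it gives clean, specific binding and even multivalent p3 doesn't.

If the p3 vector has the long tagged linker typical of antibody phagemids, also test the parent with just three alanines before p3. A hydrophobic peptide on such a linker may stick to blocked surfaces even when empty vector is clean. Compare at matched particle counts, and build in the short version if it keeps tubulin binding with low background.

For the library, soft-randomize all twelve positions using about 70% parental base and 10% of each other base, which retains each residue roughly 40 to 50% of the time. Aim for a hundred million to a billion transformants. If you already know the key contacts, fix those and fully randomize the rest.

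Pan for three or four rounds, starting with biotinylated tubulin on beads and moving to solution capture, dropping from around 1 µM toward 50 to 100 nM as recovery allows. Use BSA and 0.05% Tween, and preclear on an unrelated protein so you don't just select for more grease. Tubulin deteriorates quickly, so thaw a fresh aliquot and spin out aggregates each round. Keep it cold with GTP for dimers, or use taxol-stabilized microtubules at room temperature if the polymer is your target.

When choosing peptides to synthesize, favor those that keep the consensus but gain polar residues elsewhere. They're the likeliest to stay soluble enough to give you a trustworthy affinity.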